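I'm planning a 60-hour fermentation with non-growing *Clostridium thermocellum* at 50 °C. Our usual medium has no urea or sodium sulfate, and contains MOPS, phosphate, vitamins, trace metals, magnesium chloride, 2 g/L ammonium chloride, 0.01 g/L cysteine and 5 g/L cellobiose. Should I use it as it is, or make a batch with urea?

A long run on a trimmed recipe makes me ask whether anything besides fuel will run short, because hidden deficiency looks like inability. Worm larvae can stop developing on a modestly diluted ration of heat-killed bacteria, probably because heating has destroyed nutrients they need.

In your organism, omitting urea can stall fermentation after a day with half the cellobiose untouched, possibly because glycolytic enzymes depend on ammonium. But that requires the omission to leave cells without nitrogen, and your recipe supplies plenty as ammonium itself. What stops growth in your bottles is scarce sulfur.

Use the medium as it is. Start timing at the plateau, after about one doubling, and give rates for successive intervals, subtracting half the moles of released glucose from the moles of cellobiose consumed.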